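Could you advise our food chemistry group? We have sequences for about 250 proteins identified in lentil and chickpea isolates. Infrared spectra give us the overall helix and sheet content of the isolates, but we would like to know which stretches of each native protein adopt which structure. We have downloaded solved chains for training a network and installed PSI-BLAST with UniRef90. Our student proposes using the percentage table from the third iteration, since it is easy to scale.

I would change both the columns and the iteration. Percentages can cost a couple of accuracy points relative to log-odds. Round 3 alone can also trail rounds 1 and 2 combined by a point or two, probably because newly recruited distant relatives differ in local structure. These losses should not be summed.

1. Process every complete training and legume sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, naming the output with `-out_ascii_pssm`. Accept thousands of hits, since storage proteins have many close relatives.
2. Verify that two profiles are saved. After early convergence, let the first fill both slots.
3. Place the first 20 score columns from each file alongside the one-hot sequence. These are the log-odds, and they need no sigmoid.
4. Because other groups report mixed outcomes, check single rounds against the combination, and sigmoid against raw values, on validation proteins. Train with several seeds and bootstrap by protein.
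5. Measure final accuracy once, on proteins under 25% identity to all training and validation chains, and then annotate your legume sequences.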